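A microbial ecologist would naturally trust a genus assignment supported by several tree-building methods. But close relatives differ at few bases, and every method reads the same sequence alignment. A small misalignment can mislead them all. Agreement cannot expose a fault in something that every test uses.

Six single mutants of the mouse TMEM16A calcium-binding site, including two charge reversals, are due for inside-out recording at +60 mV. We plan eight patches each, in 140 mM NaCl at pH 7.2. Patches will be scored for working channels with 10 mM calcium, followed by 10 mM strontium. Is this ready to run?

Both scores rely on one vulnerable step, so a single fault could spoil them together.

| Part | Trees | Patches |
|---|---|---|
| Tests | Different algorithms | Calcium and strontium |
| Shared dependence | Alignment | Probably the site's oxygen ligands |
| False answer | Wrong genus | No working channels |

The plan could therefore write off functional mutants. An alignment can be redone, but these mutations must stay, so the activator has to change.

Pick the ion that the mutations affect least, since strength on wildtype is no guide to strength on mutants. Cadmium, roughly a thousand times weaker than calcium on wildtype TMEM16A, opens mutants that 10 mM calcium or strontium cannot. No added cysteine is needed. Apply 10 mM CdCl₂ last, without EGTA, and score a reversible current, absent from untransfected patches, as evidence of working channels.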